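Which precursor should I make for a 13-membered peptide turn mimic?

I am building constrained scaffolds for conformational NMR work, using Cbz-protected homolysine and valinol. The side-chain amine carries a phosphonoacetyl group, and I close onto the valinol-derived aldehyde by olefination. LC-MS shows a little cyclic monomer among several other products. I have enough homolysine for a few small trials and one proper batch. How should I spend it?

Put a 2,4-dimethoxybenzyl (Dmb) group on the side-chain nitrogen before you phosphonoacetylate it. In the related 12-membered lysine rings, substitution at this remote amide makes a mediocre closure efficient. Your valinol nitrogen may look like a better folding point, but Dmb next to the aldehyde can shut the reaction down, most likely through steric hindrance.

For installation, use 1.3 equivalents of 2,4-dimethoxybenzaldehyde with NaBH₃CN and acetic acid in methanol, holding at 40 °C overnight. Follow with 2 equivalents of diethylphosphonoacetyl imidazolide, then valinol and PyAOP/DIPEA, then 1.2 equivalents of Dess–Martin periodinane. For closure, charge THF with 2.2 equivalents of Zn(OTf)₂, 1.2 of TMEDA and 4 of triethylamine. Pump in the aldehyde over two hours, aiming for 5 mM, and leave it until morning.

The placement rule has narrow support and may not transfer to your ring size. Spend your trials on three precursors: remote Dmb, central Dmb and no Dmb. Compare monomer, dimer and leftover aldehyde, then scale the best. Don't substitute N-methyl as a shortcut, because it predicts Dmb's effect poorly.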